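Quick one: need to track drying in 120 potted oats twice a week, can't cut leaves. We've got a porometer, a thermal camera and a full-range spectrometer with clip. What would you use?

I'd use the porometer as the main measurement, and weigh the pots if you can get a balance. Stomata close early in drying, usually well before leaf water content changes enough to show clearly in spectra, and pot weight tells you how dry each plant's soil was at the time.

1. Before withholding water, soak and drain the pots, record their weights, and take baseline readings. Cover the soil with beads or plastic to limit evaporation, and keep some pots watered as controls.

2. Calibrate the porometer in the growing area each measurement day, after it has reached room temperature. Read the middle of the youngest fully expanded leaf, always on the same surface, and check that it covers the aperture.

3. Measure between about 10:00 and 14:00 in steady light, block by block, with controls in each block. At one to two minutes per pot, expect two to four hours. If that overruns, split whole blocks across two days.

4. Weigh at the same time each visit, before any watering. Plot conductance as a fraction of the controls against water remaining, because large plants dry their pots faster and can look more sensitive for that reason alone.

The thermal camera is the better choice if porometry proves too slow, since you can cover all the pots in under an hour. It needs steady light, little air movement, and wet and dry reference leaves in each frame, and narrow oat leaves are awkward to separate from the background.

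Add the spectrometer if you need leaf water content or are going into severe drought, when conductance has bottomed out. An index using 860 and 1600 nm is a good start. Keep to one leaf face here too, as the underside can read wetter in wheat and may in oats. Clip after porometry, since the lamp warms the leaf.

Try a few spare pots first. Small ones can go from wet to wilting between twice weekly visits, in which case use larger pots or weigh daily.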